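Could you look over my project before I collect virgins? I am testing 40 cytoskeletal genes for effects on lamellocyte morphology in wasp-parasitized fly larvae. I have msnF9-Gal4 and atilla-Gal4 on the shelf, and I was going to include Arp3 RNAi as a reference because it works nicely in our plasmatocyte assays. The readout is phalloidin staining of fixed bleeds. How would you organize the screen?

I would change two things before you start. First, get Tep4-Gal4, Bloomington 76750. People file it under progenitors, but it stays active in lamellocytes, more strongly than atilla-Gal4. Both your drivers come on only during differentiation, which may leave too little time for existing protein to decay.

Second, replace Arp3 with frl, Rac2 or Cdc42 RNAi, any of which should give stellate cells. Loss of Arp2/3 or WAVE deforms plasmatocytes but leaves lamellocytes looking normal, so your reference would make a working screen seem broken.

Set up at least two lines per gene at 25°C, alongside luciferase RNAi. Bleed infested third instars, excluding prepupae, and allow one hour of spreading on glass coated with 0.5 mg/ml concanavalin A. Fix, stain with phalloidin and anti-Atilla, and score area, circularity (4π × area / perimeter²) and dorsal ruffles.

Efficiency needs checking for each new target. Before dismissing a gene, stain for its protein if you can, looking for loss in lamellocytes beside still-positive plasmatocytes. Keep your later drivers for retesting any cross that yields few lamellocytes.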